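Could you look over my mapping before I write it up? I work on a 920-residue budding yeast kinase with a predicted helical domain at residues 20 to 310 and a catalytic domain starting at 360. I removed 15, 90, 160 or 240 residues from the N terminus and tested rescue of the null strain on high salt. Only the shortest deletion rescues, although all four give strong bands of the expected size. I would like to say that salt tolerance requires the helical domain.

All three inactive constructs begin inside the helical domain, so you have yet to test a kinase that lacks it. Each carries a broken piece that could misfold, misdirect the protein or inhibit catalysis. They could all fail for that one reason, and strong bands would not reveal it. Cutting further may bring activity back.

Make constructs starting near residues 315, 330 and 345, since the predicted boundary could be off. Also test residues 1 to 330 alone. Measure growth rates in salt alongside full-length and empty-vector controls, scale those controls to 100% and 0%, and plot rescue against the deletion endpoint. Confirm any rebound in independent transformants.

If a complete deletion rescues, even weakly, the domain is dispensable for some growth under these conditions, and you should report how much. If all three fail at normal abundance, a requirement is better supported, particularly if they still bind a known partner. For now, write that the truncations abolish rescue and that the need for the domain is unresolved.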